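A pathway can look expendable whenever another delivers the same result. Inhibitors that dampen interferon signalling restrain mouse blood stem cell expansion in a low-inflammation medium, but appear useless in an albumin-containing one. Cytokines released there possibly replace the lost signal, although albumin might simply bind the drugs.

Protein export offers a firmer example. Disable a sorting factor in the Golgi, the cell's dispatch centre, and cargo still drains out through microtubule-dependent tubes. Wherever such an alternative exists, dependence shows best when it is unavailable.

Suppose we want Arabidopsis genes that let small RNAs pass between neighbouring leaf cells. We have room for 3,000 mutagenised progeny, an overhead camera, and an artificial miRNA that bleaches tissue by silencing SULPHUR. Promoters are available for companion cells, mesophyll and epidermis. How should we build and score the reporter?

Bleaching, like cell yield or Golgi emptying, can have two sources. With the customary companion-cell SUC2 promoter, RNA both spreads locally and enters the phloem, chiefly through primary plasmodesmata. That second path probably explains why mutants with defective secondary plasmodesmata can retain vein halos and escape notice.

Here the bypass is avoided through anatomy, without any drug or medium change. Express the miRNA from epidermal ATML1, obliging it to cross secondary plasmodesmata to reach green mesophyll. Pick seedlings with partly regreened blades, preferably with SULPHUR still silenced in the epidermis. Low miRNA abundance should not disqualify one until its mesophyll/epidermis ratio has been compared with the parent's, since a reduced ratio suggests restricted movement.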